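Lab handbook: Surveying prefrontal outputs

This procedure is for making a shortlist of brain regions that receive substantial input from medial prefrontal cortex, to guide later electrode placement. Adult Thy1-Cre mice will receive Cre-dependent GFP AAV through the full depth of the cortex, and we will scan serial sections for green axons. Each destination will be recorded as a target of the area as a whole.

A Cre-dependent tracer reveals only the axons of cells that express Cre. This matters for layer-specific claims: prefrontal Ntsr1-Cre labels layer 5a cells innervating accumbens in some hands and mainly layer 6 corticothalamic cells in others, so its users must map layers and targets themselves.

1. Inject as planned, because Thy1-Cre labels all cellular layers here and this survey assigns nothing to a layer.
2. Confirm the injection site routinely, because spread into neighboring cortex adds that area's outputs.
3. Accept every well-placed injection and compile the shortlist from those brains.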